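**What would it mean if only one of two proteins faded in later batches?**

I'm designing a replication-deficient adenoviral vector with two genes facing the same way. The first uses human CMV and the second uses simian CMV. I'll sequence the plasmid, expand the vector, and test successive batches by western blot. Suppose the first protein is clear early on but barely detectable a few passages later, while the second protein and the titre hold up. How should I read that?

**Best answer**

Suspect that the first gene has been deleted from most of the stock. In ChAd63 grown in HEK293 cells, your arrangement can lose that gene almost completely within three passages. The promoters probably recombine despite being only about 61% identical, though a burdensome insert could also let deletions of any origin take over. The speed may differ in your system, and a correct plasmid sequence says nothing about changes during virus growth.

Work through it like this:

1. Extract DNA from purified virus at the passage you intend to use.
2. Digest it beside the parental plasmid with enzymes that release the first gene. A weakened gene fragment plus new bands means rearrangement. Matching patterns rule out major loss, so you would then investigate expression or the blot, but they don't exclude a small deleted population.
3. Before dosing, measure the gene and a backbone target by quantitative or digital PCR. Divide gene/backbone in virus by gene/backbone in plasmid to get the retained fraction.
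4. If there is loss, sequence across the junction. A promoter that is part human CMV and part simian CMV confirms promoter recombination. Breakpoints elsewhere mean that swapping promoters may not help.

Since you are still designing, change course now. If cells needn't all receive both genes, make two single-cassette vectors and titrate their ratio.

If the genes must travel together, first try human CMV upstream and the unrelated human EF1α promoter downstream, with different polyadenylation signals, at E1 of Ad5. That combination gives a usable vector with 4-1BBL and TIP-EGFP, so follow it closely. To learn whether the promoter pair itself makes the difference, grow your construct with each pair side by side. EF1α's human sequence raises theoretical integration concerns, so it may not suit a clinical vaccine.

Whichever tandem vector you build, release it only after its DNA shows that the first gene is retained.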